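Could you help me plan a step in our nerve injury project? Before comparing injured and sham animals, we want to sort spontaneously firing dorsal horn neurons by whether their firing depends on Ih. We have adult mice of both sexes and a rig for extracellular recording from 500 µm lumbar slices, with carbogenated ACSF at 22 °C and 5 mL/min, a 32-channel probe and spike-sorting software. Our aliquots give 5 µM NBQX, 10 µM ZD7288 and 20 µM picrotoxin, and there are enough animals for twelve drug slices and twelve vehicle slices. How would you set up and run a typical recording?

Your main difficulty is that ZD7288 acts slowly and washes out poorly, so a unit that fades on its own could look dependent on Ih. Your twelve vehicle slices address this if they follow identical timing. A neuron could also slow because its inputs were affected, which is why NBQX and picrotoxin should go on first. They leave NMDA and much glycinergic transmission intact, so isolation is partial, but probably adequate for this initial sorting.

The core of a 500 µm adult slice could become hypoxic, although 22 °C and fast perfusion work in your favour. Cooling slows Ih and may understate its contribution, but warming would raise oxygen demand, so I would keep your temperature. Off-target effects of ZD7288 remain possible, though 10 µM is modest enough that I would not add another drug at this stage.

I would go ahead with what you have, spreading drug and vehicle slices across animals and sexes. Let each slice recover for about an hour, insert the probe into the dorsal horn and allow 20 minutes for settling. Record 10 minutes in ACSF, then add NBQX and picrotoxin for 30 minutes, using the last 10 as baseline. Would a familiar exposure time carry over to tissue this thick and cool? Probably not, since both features should delay the drug at depth, and continued firing means little until the current is actually blocked. The size of the delay had to be measured experimentally: 10 µM ZD7288 may take around 70 to 90 minutes to remove nearly all Ih. That estimate rests on sparse evidence. If patching is available, tracking Ih in a few deep neurons at the same temperature and flow would test it, whereas a stable firing rate would not.

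Keep both blockers present and apply ZD7288 for 90 minutes, with equally long vehicle runs. Sort the whole recording together, following waveforms so that lost units are not counted as silenced. Compare minutes 85 to 90 with baseline, and call a unit putatively Ih-dependent when its decline exceeds that of about 95% of vehicle units. Report units silenced by the synaptic blockers separately, and summarize by animal.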